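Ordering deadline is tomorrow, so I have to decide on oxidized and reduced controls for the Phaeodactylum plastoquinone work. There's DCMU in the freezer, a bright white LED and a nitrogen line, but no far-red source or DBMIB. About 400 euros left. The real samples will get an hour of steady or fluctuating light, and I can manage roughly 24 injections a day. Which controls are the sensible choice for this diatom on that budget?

Use DCMU plus light for the oxidized control and a short saturating white treatment for the reduced one. You don't need to buy far-red or DBMIB. Far-red is a less dependable way to favor PSI in diatoms, and DBMIB is itself a redox-active quinone. Darkness won't serve as an oxidized control, because diatoms can reduce PQ in the dark.

For oxidation, start with 20 µM DCMU, keeping ethanol at or below 0.1%, and give five minutes at growth irradiance so PSI drains the pool. For reduction, try about 2,000 µmol photons/m²/s on a thin layer of cells. Quench both in cold solvent with the light still on. The easiest way to do that for the pulse is to illuminate the cells on the filter.

The reduced control is the less certain one, because white light also drives PSI. Check it against cells bubbled with nitrogen for 15 to 20 minutes in darkness, then pulsed and quenched with minimal air exposure. If that gives more PQH2, use it as your reference. Spend one pilot day on triplicates of DCMU for 5 and 10 minutes, pulses of 2, 10 and 30 seconds, and nitrogen plus a pulse. That takes 18 injections, leaving six for standards and blanks.

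On experimental days, three cultures under two light regimes, each with a sample and both controls, also take 18 injections. Take the controls after the hour of treatment, since photoprotective quenching can weaken the pulse. If you need a second injection for total PQ, run two cultures a day. Always report PQH2 over total PQ too, and leave any values beyond the controls unclipped.

Put the money toward sodium borohydride, glass fiber filters, solvent and, if the quote fits, a PQ-9 standard. Otherwise, you can purify PQ-9 from spinach. Make a fresh DCMU stock if the frozen one is an undated solution.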